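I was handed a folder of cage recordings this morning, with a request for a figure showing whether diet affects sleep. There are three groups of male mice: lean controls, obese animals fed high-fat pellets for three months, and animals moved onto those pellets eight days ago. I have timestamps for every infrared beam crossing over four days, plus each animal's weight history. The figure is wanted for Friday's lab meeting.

A quick figure could tell everyone that the obese mice sleep normally when they may really sleep an hour or two longer. My instinct says sluggish animals should be credited with too much sleep, but turning beam gaps into sleep can actually flatten the group difference. Trying 20, 30 or 50 seconds in place of 40 won't rescue me.

The newly switched mice worry me too. They could already be sleeping like obese animals while staying far more active, and I wouldn't see that in crossings.

For Friday, then, I'll total each mouse's counts by light phase and in two-hour bins. The axis will say "locomotor activity", and the caption will say that these data cannot establish whether sleep differs.

For the real question, I'll request EEG/EMG in all three groups and watch that weight gain holds up during recording. I'll regress activity and EEG wake time separately on both current weight and percentage weight change, since wakefulness may follow recent gain even when activity doesn't. I can't simply adjust the existing files, because I have no established correction factor.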